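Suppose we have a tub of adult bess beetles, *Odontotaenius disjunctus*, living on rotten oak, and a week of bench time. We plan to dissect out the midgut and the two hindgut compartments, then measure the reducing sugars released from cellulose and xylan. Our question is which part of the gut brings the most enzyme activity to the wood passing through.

Your instinct will be to grind each segment, and if you do, the midgut wins. But in this beetle, about four-fifths of midgut activity stays with the wall when you collect the contents. The hindgut suffers no such loss. Compare contents, and the combined hindgut has roughly double the midgut's activity, a clear lead for xylanase and a less certain one for cellulase.

So slit each segment in buffer at its own pH, opening the midgut's peritrophic membrane too. Collect everything inside, especially the wood particles, which carry about half the activity in the anterior hindgut's lumen. Sonicate, spin and save the supernatant. Wash the pellet and extract it with CelLytic B. Assay both extracts, add their activities per gram of beetle, and then add the two hindgut compartments.

What about those wall enzymes? They may work at the epithelium and never meet wood, or gentle collection may leave behind enzymes that do meet it. That is unsettled, so give the walls their own assay and their own column, and rank the regions by their contents.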